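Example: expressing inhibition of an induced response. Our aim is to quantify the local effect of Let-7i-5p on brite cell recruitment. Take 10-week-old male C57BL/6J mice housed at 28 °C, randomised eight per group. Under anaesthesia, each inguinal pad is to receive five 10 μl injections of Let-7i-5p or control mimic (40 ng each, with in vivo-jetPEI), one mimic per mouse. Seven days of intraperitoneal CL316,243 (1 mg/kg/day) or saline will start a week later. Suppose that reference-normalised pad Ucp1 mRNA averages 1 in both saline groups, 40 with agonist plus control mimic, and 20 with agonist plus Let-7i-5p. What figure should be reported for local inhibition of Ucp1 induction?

Induction is the rise above the matching saline baseline. With control mimic it is 40 − 1 = 39 units, and with Let-7i-5p it is 20 − 1 = 19 units. The identical baselines make this comparison straightforward, and the control mimic accounts for injection injury and carrier effects.

Calling the effect local assumes that the mimic acts mainly where it is placed. Some could escape, but the dose is at most about 0.4 μg per mouse, whereas systemic delivery typically takes roughly tens of micrograms. Polyethylenimine complexes also tend to remain near the injection site. Leakage sufficient to halve the response indirectly is therefore unlikely, particularly as CL316,243 stimulates adipocytes directly. Ucp1 in an uninjected depot would provide a simple check.

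Mimic transfection and bulk RNA measurement are easiest to interpret in uniform cultures, where most cells are exposed and harvest follows within days. An inguinal pad is heterogeneous, browns unevenly and is collected here two weeks after dosing. However, five injections totalling 50 μl give substantial coverage of a pad weighing roughly 100 to 200 mg, and mature adipocytes do not dilute the mimic by dividing. Homogenising the whole pad avoids regional sampling differences. Incomplete uptake or decay could make the pad average smaller than the effect in well-transfected cells, but that average remains the relevant measure of this local treatment.

The figure to report is (39 − 19)/39, or about 51% inhibition of agonist-induced Ucp1 mRNA in the injected pad, relative to control mimic. Induction is thus roughly halved. This is consistent with reduced brite recruitment, although UCP1 histology would be needed to express it as a change in cell number.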